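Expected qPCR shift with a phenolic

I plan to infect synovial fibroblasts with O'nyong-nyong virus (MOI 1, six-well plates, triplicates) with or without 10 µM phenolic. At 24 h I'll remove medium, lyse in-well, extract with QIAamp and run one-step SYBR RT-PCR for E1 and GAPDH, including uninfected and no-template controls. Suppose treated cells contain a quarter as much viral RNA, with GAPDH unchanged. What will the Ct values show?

Let's work from template to cycles. Each efficient PCR cycle doubles the product, so a sample starting with a quarter as much viral RNA needs two extra cycles to reach threshold. If untreated cells gave an E1 Ct of 18, for example, treated cells would give about 20.

Could viral RNA carried between samples blur that gap? Let's call the untreated amount 100 and the treated amount 25. To shrink the shift by even half a cycle, we would have to add about 10 units to the treated sample, a tenth of an entire untreated sample. A stray droplet or aerosol would carry far less, and a 0.1% transfer would move the Ct by less than 0.01 cycle. At MOI 1 after 24 hours, both groups should contain abundant viral RNA. Trace contamination could give a late signal in our uninfected or no-template controls, but if that sits ten cycles behind the samples, it represents only about a thousandth of their signal.

We might also wonder about the compound, since some phenolics inhibit reverse transcriptase or polymerase. Here we start at only 10 µM, remove the medium and purify the RNA on a washed silica column, so very little should reach the reaction. Appreciable inhibition would also be likely to delay GAPDH, which would make it visible.

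We should therefore see the E1 Ct about two cycles higher in treated cells, with the GAPDH Ct unchanged. That gives a ΔΔCt of about +2 and a relative viral RNA level of 0.25, a 75% reduction. At 90% amplification efficiency, the shift would be about 2.2 cycles. Uninfected cells should show normal GAPDH with absent or very late E1, and no-template controls should show no specific product, with any late primer-dimer signal distinguishable on the melt curve.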